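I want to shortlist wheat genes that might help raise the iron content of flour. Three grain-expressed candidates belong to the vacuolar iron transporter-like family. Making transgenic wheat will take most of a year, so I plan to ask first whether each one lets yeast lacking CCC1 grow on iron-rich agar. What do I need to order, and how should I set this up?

My key purchase is the strain, DY150 Δccc1. Medicago VTL4 and VTL8 partially rescue it but show no rescue in BY4741. For wheat that is a risk to guard against, as I could discard a useful gene.

I'll express the candidates from pYES2 and spot fivefold dilutions on uracil-free synthetic galactose plates, with and without 5 mM FeSO4. Wild type, Arabidopsis VIT1 and Medicago VTL4 will go alongside, the last to show that I can detect a VTL. Anything that reproducibly outgrows the empty-vector mutant on iron makes my shortlist.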